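A zebrafish researcher would naturally assume that normal-looking muscle is sound. Yet steroid-treated larvae can have tidy fibres at rest and detached ones after a spell in warm water. Warming makes them swim, which probably supplies the strain needed to reveal the weakness.

A channel physiologist might equally dismiss a mutant of the force sensor PIEZO1 as insensitive to the drug Yoda1, because resting cells show no calcium response. Stretch the membrane, however, and the drug can still prolong the current, possibly through a second site.

In both cases, "no effect" describes one state and is mistaken for a general property.

**Exercise**

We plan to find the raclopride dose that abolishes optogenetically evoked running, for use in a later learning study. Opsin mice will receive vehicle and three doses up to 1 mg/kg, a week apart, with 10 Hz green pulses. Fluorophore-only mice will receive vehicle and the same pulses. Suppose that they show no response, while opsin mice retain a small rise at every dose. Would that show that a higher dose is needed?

**Solution**

Light delivery is being judged harmless in one physiological state and then used in several others, where it may have effects of its own. It stands where the steroid and Yoda1 stood, with raclopride supplying the altered state, as warming and stretch did. The resemblance is one of design and implies no shared mechanism.

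At 1 mg/kg, raclopride can leave opsin-free mice responsive to illumination, perhaps because flashes rouse them. Lower doses would need checking. The leftover rise might therefore persist after complete blockade, and we would raise the dose needlessly.

Vehicle-treated controls cannot establish what light does under the drug. Give the fluorophore-only mice every dose too, counterbalanced, with equal power and previous exposure. Calculate light-on minus baseline distance per minute, and inspect the controls first, without pooling doses. At each dose, subtract their mean change from the opsin group's. Infer incomplete blockade only where that difference is reliably positive, and report a wide interval spanning zero as unresolved.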